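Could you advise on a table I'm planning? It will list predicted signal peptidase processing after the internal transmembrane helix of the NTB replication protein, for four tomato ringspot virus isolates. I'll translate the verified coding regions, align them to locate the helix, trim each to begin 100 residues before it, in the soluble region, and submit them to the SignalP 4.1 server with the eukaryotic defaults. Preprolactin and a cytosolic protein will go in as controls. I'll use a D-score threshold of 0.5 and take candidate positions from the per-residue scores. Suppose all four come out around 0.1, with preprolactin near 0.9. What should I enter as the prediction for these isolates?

I'd enter "not assessed" for now and rerun them, because those scores wouldn't be a prediction about your site.

My first thought is whether the trimming point matters, and here it decides the result. SignalP looks for N-terminal signal peptides, and version 4.1 by default keeps only the first 70 residues. Your helix starts at about residue 101, so the program never sees it or the sequence after it. A score of 0.1 just says that the upstream soluble stretch doesn't resemble a signal peptide. Preprolactin scores well because its signal is already at the N-terminus, so it can't expose the problem.

I'd retrim so that the helix begins roughly 5 to 15 residues in, keeping the downstream sequence, and try several starts, matched across isolates. I'd also select the no-transmembrane network, since the default is designed to reject membrane anchors. Then tabulate the scores and any sites that persist across trims, in full-protein numbering. Label them as candidates, since an internal site is outside the program's intended use.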